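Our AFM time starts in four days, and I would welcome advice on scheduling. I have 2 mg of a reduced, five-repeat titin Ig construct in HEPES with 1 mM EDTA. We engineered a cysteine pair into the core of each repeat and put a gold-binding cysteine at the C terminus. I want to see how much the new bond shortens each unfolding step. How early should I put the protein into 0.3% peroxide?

Include 1 mM CuCl₂ with the 0.3% peroxide, after desalting away your EDTA and any reductant. One night should then oxidize most repeats, whereas even four days without copper may leave core pairs largely unreacted. Set up cold and room-temperature portions in case warming is needed. Next morning, restore the gold-binding thiol with 20 mM TCEP for 30–60 minutes on ice, which well-buried bonds withstand, and gel filter. Your engineered pair may behave differently, so compare its steps with untreated protein and inspect for aggregation and mass changes.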